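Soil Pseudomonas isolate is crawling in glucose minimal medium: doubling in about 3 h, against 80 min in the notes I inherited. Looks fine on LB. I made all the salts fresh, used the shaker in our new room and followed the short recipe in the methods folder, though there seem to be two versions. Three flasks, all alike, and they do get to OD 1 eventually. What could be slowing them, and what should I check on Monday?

My best bet is iron or trace metal shortage, because the short recipe may omit a trace element solution. LB supplies these metals, and fresh, clean salts may carry very little. Compare the two recipes first.

1. If metals are missing, add about 10 µM freshly dissolved ferrous sulfate plus the longer recipe's trace mix. Yellow-green fluorescence under UV supports iron limitation, if your isolate makes pyoverdine.
2. The new shaker may be at the wrong temperature or aerating poorly. Measure a flask of water on the platform, since many soil isolates prefer 25 to 30°C. Use 25 mL in a 250 mL flask at 200 to 250 rpm.
3. The salts may be off. Check hydrate forms and that the pH is near 7, and add magnesium (1 to 2 mM) separately after autoclaving to avoid precipitation.

On Monday, split one preculture, washed and ideally grown in minimal medium, into four flasks at OD600 0.05: your current medium, that plus iron, the full longer recipe, and your current medium in another shaker. Read every 45 minutes for six to eight hours and compare slopes on a log plot. Whichever change restores growth points to the cause.

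If none does, restreak from the freezer and check whether the 80 minutes was measured with casamino acids or another carbon source, such as succinate.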